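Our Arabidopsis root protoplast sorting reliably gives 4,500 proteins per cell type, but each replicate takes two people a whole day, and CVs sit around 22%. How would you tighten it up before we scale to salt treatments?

That's already a respectable workflow, and 22% is reasonable if it describes biological replicates. I'd do one round of optimization, aimed mostly at labor.

First, locate the variance by comparing three repeat injections, three digests of one sorted pool, and your existing independent preps. If injections exceed roughly 10% CV, work on chromatography and switch to DIA if you haven't. If digests add much more, use a single-vessel prep or plate-based SP3. If both are tight, focus on growth and protoplasting, which is where I'd expect most of it.

Standardize sowing density, harvest hour, enzyme lot and digestion time, and collect a fixed cell count. For labor, grow on mesh for quick harvesting, freeze the sorted cells, and process them together later. Staggering digests so one person harvests while the other sorts may let you fit a control and salt pair into each day.

At 22% CV, five or six replicates per condition is a sensible target for 1.5-fold changes, though multiple testing will cost some power. Include day in the model, randomize injections, and run a pooled QC every eight or so samples.

Before scaling, pilot one salt pair, since salt can alter both protoplast release and reporter expression. Freeze intact roots alongside to check that the response survives protoplasting. If it doesn't, consider cell-type-specific TurboID, which avoids dissociation but needs new lines.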